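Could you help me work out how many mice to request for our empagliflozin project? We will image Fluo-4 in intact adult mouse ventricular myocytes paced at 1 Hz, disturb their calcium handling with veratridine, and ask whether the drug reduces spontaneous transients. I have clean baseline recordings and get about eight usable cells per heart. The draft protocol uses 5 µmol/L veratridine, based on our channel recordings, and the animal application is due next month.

First retitrate veratridine from about 20 nmol/L, because 5 µmol/L will probably leave no rescuable cells. Channel recordings miss the sodium and calcium accumulation thought to make beating cells so sensitive. Expect unpaced transients within minutes, but verify this, since the evidence is narrow. Count them in continuous recordings, stepping down for impending hypercontracture or slightly up for regular beating, until events persist and cells survive the full protocol. Then pilot paired counts with and without empagliflozin. Calculate mouse numbers from the between-heart variability of those differences, allowing for partial suppression of half or less.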